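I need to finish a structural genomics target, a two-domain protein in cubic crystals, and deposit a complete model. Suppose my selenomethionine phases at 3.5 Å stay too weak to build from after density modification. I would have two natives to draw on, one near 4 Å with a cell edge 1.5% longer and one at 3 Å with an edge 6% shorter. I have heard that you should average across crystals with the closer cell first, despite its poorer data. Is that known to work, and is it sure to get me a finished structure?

Yes, it is known to work. For a two-domain protein in cubic crystals, averaging a weak selenomethionine map with a roughly 4 Å native whose edge is 1–2% longer reveals a domain that density modification alone does not. The obvious partner, a 3 Å crystal about 6% shorter along the edge, reportedly gives uninterpretable maps. That may be a single protein's behaviour, so success with yours is not guaranteed, and the following steps include a check.

1. Inspect the 4 Å data. The benefit is established only for a partner with high multiplicity and strong outer-shell I/σ. An Rmerge twice that of your best crystal does not disqualify it.
2. Confirm that it is non-isomorphous with the selenomethionine crystal, since an isomorphous partner contributes little new phase information.
3. Draw one crude mask and average with this close-cell native, starting from an assumed operator between the cells.
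4. Repeat with the same mask and protocol using the 3 Å native, and then no partner. Compare connectivity and keep the better averaged map if either beats the no-partner run. If neither does, recheck indexing, hand, mask and starting phases before suspecting domain motion.
5. Assign the domains. One may still fit poorly, and you will need the 3 Å data to complete the model.
6. If the close partner gave the better map, cut out each domain's averaged density and use it as a separate molecular replacement model in the 3 Å crystal. Density or coordinates will place a well-modelled domain confidently. Density can also find a poorly modelled domain that crude coordinates miss, but only as a borderline hit.
7. Try a top hit with Z around 6 if its rotation and translation put it near the confident solution. Build only if the combined phases make both domains interpretable.

Start with the 4 Å native, and plan to build your deposited model in the 3 Å crystal.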